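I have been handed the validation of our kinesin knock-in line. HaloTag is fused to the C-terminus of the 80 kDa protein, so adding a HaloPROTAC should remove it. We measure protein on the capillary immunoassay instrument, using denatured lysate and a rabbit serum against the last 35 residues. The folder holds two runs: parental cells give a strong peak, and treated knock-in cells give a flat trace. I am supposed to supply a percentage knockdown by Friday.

I could write down 100%, but what would untreated knock-in cells look like? Nobody has shown that this serum sees the fusion.

All 35 residues are still there, and the sample is unfolded. Yet a serum against so short a stretch may be dominated by one or two epitopes. If binding needs the free terminal carboxyl group, the tag has turned that group into a peptide bond, which no amount of SDS will undo. The trace could be flat with the kinesin fully present. Using a capillary in place of a membrane changes none of that. Evidence for this failure is sparse and the mechanism is unproven, so I need to test our own serum.

First, I will get an antibody against the motor domain, far from the tag. Anti-HaloTag would find the fusion too, but would miss any untagged kinesin.

Second, I will prepare parental and knock-in cells, each with vehicle and with degrader, and run all four lysates with both antibodies.

Third, and this decides everything, I need a peak in vehicle-treated knock-in cells about 33 kDa above the parental one. If both antibodies show it, either will do. If only the motor antibody does, the serum is blind to the fusion and is useful only for finding leftover native protein. If neither does, expression is unconfirmed and I have no knockdown to report.

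Fourth, with an antibody that passes, I will dilute vehicle-treated knock-in lysate to establish the linear range and detection limit. Diluting parental lysate would only tell me about the native protein.

Fifth, I will normalise peak areas to total protein and calculate 1 − (treated knock-in / vehicle knock-in).

Finally, I will inspect smaller peaks, since cleavage could free the motor from its tag. Fragments that shift relative to parental ones still carry the tagged end.

Friday's number depends on seeing that fusion peak and then seeing it fall.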